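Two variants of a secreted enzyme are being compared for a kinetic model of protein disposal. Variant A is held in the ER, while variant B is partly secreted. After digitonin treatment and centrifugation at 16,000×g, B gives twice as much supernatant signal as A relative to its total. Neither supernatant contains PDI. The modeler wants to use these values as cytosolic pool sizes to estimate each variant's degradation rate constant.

**1. Can these values enter the model?**

They serve only as upper bounds on extracted free enzyme. Transport vesicles escape this spin, and PDI misses them.

**2. Why could the comparison mislead?**

Because B travels onward, its excess could be vesicle cargo. An inflated pool would understate its rate constant. Evidence is too limited to assume a correction.

**3. What should replace them?**

Clear each extract at 100,000×g for 30 minutes at 4°C. Verify ERGIC-53 removal and substrate digestion by detergent-free trypsin. With cell equivalents matched, use final supernatant / (final supernatant + both pellets).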